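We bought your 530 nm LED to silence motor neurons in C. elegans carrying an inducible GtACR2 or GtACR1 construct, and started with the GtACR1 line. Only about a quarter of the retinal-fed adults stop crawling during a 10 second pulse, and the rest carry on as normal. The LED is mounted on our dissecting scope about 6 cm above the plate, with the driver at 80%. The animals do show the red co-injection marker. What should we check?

My best bet is uneven GtACR1 expression, since some animals stop while the rest are unaffected. The red marker shows that they carry the transgene, but not that it was induced or reached the motor neurons. The 530 nm wavelength suits GtACR1 well.

For a quick test, bring the LED to about 2 cm at full power and retest the nonresponders. If they now stop, light was limiting. Otherwise, compare the opsin's fluorescent tag, if present, in responders and nonresponders.

- If expression is weak or patchy, induce synchronized animals and try a longer wait. For a heat shock promoter, start with 33°C for 30 to 60 minutes and test at 4 hours and the next morning. Patchiness along the ventral cord suggests a mosaic array, so try another line or integrate it.
- If light is limiting, mount the LED closer or add a collimating lens, as a bare beam spreads considerably over 6 cm. Aim for about 1 mW/mm² at the agar, with the lid off.
- If both look fine, feed fresh all-trans retinal overnight in the dark, at 100 to 500 µM in the OP50. Keep worms on it from induction until testing, since retinal eaten earlier can run out before the opsin accumulates. That applies to heat shock induced Arch and may hold for GtACR1, so if yours recovered on plain plates, refeed nonresponders for at least 3 hours and retest.

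Include animals raised without retinal to confirm that stopping depends on the opsin. A proven constitutive GtACR1 strain makes a good fallback for checking the setup. Your GtACR2 line is better tested with blue light near 470 nm.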